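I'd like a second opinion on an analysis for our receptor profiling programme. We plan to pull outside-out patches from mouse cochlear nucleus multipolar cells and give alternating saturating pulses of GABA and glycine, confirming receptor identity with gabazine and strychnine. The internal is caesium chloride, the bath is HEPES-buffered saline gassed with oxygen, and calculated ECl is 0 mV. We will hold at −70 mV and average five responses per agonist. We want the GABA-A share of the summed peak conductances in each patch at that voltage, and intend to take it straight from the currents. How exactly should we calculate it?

Each peak chord conductance is the peak current divided by the holding potential minus the reversal potential. The driving forces cancel only if both responses reverse at the same voltage, so that is what I need to check.

GABA-A and glycine receptors differ in bicarbonate permeability, but a HEPES bath gassed with oxygen leaves very little bicarbonate, and both should reverse near 0 mV. Chloride shifts should be negligible in an excised patch facing a pipette full of caesium chloride. A junction potential affects both responses equally, and series resistance error should be small with patch currents. The receptors may rectify differently, but the quantity wanted is the share at −70 mV, so rectification is simply part of what is being measured.

Could the responses contaminate each other? Concentrated GABA can weakly activate some glycine receptors, but the gabazine and strychnine checks would expose that. Separate pulses with ordinary washout and recovery make cross-inhibition unlikely to matter, and alternating them spreads rundown fairly evenly across the agonists.

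I'm confident the share can be taken straight from the currents. For each patch, I would subtract the baseline from each sweep, average the five responses to each agonist aligned to application onset, and measure the two peak magnitudes. The GABA-A share is then |I_GABA| / (|I_GABA| + |I_glycine|). Dividing each current by 70 mV gives the conductances but leaves that fraction unchanged. I would calculate it within each patch and then summarise across patches.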